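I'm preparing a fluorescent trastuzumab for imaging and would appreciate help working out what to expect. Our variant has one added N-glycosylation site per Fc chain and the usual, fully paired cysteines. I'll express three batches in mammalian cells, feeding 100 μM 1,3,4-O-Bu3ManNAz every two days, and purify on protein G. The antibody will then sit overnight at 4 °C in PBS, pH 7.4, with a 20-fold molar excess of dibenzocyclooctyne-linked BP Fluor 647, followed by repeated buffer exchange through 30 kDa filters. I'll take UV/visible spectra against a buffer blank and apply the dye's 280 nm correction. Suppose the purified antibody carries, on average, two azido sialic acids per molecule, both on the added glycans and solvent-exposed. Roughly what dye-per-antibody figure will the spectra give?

Consider the antibody as it enters the labelling tube. It carries two exposed azides on average, which remain stable in cold PBS, and its cysteines are tied up in disulfides. The cyclooctyne therefore has almost no free thiol to attack, and unintended covalent labelling should be small.

Overnight, each azide waits for a productive collision, and the wait depends on dye concentration rather than molar excess. At 2 mg/mL antibody, your dye would be about 270 μM. Taking a rough cold rate constant of 0.1–0.3 per molar per second, sixteen hours gives about 80–99% conversion. At 1 mg/mL it gives roughly 55–90%, so only a distinctly dilute reaction would leave most sites empty. This assumes that your PBS contains no sodium azide, which would consume the reagent.

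On the filter, the antibody keeps its stable triazole links while the small, sulfonated dye passes through. Around eighteen equivalents of free dye must leave, so retaining 5% would add almost one apparent dye per antibody. Four or five tenfold exchanges should bring that well below significance, even allowing for some sticking, and a final filtrate without absorbance near 650 nm is a useful check. In the cuvette, the linker adds a little absorbance at 280 nm, but at this loading it changes the protein estimate by only a few percent.

You should expect a figure close to two and usually a little below, roughly 1.5–2 dyes per antibody, if you label at about 2 mg/mL or more. Calculate it as the dye's peak absorbance divided by its extinction coefficient, over the corrected A280 divided by about 215,000 per molar per centimetre. This is a population average, so individual molecules will carry different numbers of dyes. A value near one would suggest an incomplete reaction, and one well above two would suggest residual free dye.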